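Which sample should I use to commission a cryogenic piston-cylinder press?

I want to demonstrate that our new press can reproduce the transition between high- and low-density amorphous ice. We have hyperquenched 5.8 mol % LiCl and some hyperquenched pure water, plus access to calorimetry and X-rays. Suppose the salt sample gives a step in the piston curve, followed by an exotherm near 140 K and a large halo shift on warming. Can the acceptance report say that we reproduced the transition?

Use the pure water for that claim. Your salt glass produces all three signs while apparently doing no more than relaxing.

Not every lab finds the same behavior, so run both through the press. Warm each to 175 K at 1.9 GPa, unload to 0.15 GPa at 140 K, and quench to 77 K. The key evidence is the first ambient-pressure calorimeter scan at 30 K/min. Water should show a glass transition near 120 K before its exotherm. If it does and the salt glass has just one large step, that favors relaxation. Seeing a large 140 K step only on a rescan doesn't. Back this up with diffraction while warming, where water's halo jumps and briefly coexists with a second one.

You may wonder why relaxation would turn up at that temperature. The likely explanation is that the glass becomes mobile just about where water transforms, though a hidden sharp transition in water-rich regions isn't excluded. Your sign-off doesn't depend on resolving that.

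Accept the press on the water run, and record the LiCl as probable relaxation if it lacks the lower transition and its halo moves smoothly.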